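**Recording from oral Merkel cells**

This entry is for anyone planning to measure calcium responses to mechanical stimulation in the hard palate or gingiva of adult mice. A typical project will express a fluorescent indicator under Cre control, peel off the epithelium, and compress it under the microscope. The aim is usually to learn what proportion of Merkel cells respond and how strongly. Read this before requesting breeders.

1. **Order VGLUT3-Cre to pair with Rosa26-GCaMP6f.** The tempting alternative, Atoh1-CreERT2, puts this reporter mainly in non-Merkel cells at both sites. Such cells can respond to compression, so their activity is easily credited to the wrong cell type. Do not rely on less tamoxifen, which is an unproven remedy.

2. **Stain each region for GFP and keratin 8 in whole mounts.** Keratin 8 identifies mature Merkel cells independently of Cre. For any inducible line, add an uninjected littermate to detect background recombination.

3. **Calculate the percentage of labeled cells containing keratin 8.** Aim for about 90% in each population, substituting area if borders are unclear. Tally gingival clusters apart from scattered cells, since pooling hides their difference.

4. **Leave scattered gingival cells out.** Only about a quarter contain keratin 8, and their response thresholds will not give them away.

5. **Draw one 9–12 µm outline per cell body.** This limits signal from neighbors and labeled afferents. Reject traces that never recover.

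6. **Report Merkel cell responses only from stain-confirmed cells or populations that passed.** Responsiveness alone does not establish identity.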